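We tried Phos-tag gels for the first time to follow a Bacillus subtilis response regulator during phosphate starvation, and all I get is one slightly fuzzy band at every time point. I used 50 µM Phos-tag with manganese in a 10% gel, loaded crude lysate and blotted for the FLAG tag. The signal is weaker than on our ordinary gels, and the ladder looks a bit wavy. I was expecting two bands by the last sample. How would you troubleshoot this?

My first suspect is loss of the phosphate during preparation. Response regulators are phosphorylated on aspartate, which hydrolyses quickly with heat, so boiled samples usually give one band. I'd work through these in order:

1. Keep everything cold and fast. Pellet cells quickly, break them by brief chilled bead-beating, clear the lysate and add SDS sample buffer immediately. Don't heat it. Load straight away and run at 4°C at about 100 V.
2. Remove interfering substances. EDTA, phosphate and high salt distort bands, so drain the medium thoroughly and use Tris buffer with EDTA-free inhibitors. Prestained ladders commonly warp on Phos-tag and disturb neighbouring lanes, so omit yours and fill empty wells with sample buffer.
3. Improve the transfer. The manganese complex holds proteins in the gel, particularly phosphorylated ones, which could explain both the weak signal and the missing band. Wash twice for 10 minutes in transfer buffer with 10 mM EDTA, once without, then wet-transfer to PVDF.
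4. Adjust the separation. The fuzzy band could be an unresolved doublet, so try 25, 50 and 75 µM Phos-tag in fresh gels with twice that concentration of manganese, using 12% acrylamide for a protein around 25 to 30 kDa. If that fails, zinc Phos-tag in neutral Bis-Tris gels often resolves better.

The quickest diagnostic is a positive control. Incubate purified regulator with its kinase and ATP, or try 20 to 50 mM acetyl phosphate and 10 mM magnesium chloride for 30 to 60 minutes, although not all regulators accept it. Run boiled and unboiled portions beside your lysates. A heat-sensitive upper band shows that the gel and transfer work.

If the control shifts but your lysates don't, confirm starvation with an alkaline phosphatase assay and check that the tagged strain induces normally. Should the phosphorylated fraction remain too small to see, follow a target transcript in wild type and the kinase mutant instead.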